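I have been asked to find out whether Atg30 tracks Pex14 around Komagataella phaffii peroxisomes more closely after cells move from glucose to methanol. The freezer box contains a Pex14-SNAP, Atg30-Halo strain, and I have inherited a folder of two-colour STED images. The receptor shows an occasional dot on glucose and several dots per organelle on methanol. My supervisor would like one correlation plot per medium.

A quick plot could present increased expression as increased colocalisation. With so few labelled receptors per STED spot, I would mostly be correlating chance detections. This drags r towards zero, and does so hardest on glucose.

What I need first is a new strain. Pex14 defines my contour, so it gets Halo, which labels better than SNAP, along with silicon rhodamine and STED. Atg30 gets GFP, recorded confocally just beforehand. The old strain can confirm where the receptor sits.

The case for GFP rests on observed signal quality rather than a measured bias, so I will pilot glucose first. Repeat frames will show me photon noise, though not missing labels.

After checking registration, I will sample both channels along each Pex14 outline and report r beside receptor intensity and circularly shifted controls. I must standardise growth times, compare similar sizes, and examine contacts separately from exposed membrane.

My conclusions will stop at about 250 nm. If the glucose peroxisomes are dim or smaller than that, I will call them inconclusive.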